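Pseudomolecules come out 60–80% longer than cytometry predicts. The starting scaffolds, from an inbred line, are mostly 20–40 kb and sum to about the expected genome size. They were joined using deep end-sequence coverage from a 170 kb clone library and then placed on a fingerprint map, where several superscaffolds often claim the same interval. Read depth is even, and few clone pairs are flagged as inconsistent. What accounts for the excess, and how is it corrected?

The excess is almost certainly gap padding from superscaffolds that should interleave but were placed end to end. A 170 kb clone jumps over several 20–40 kb scaffolds, and the scaffolder fills the intervening distance with Ns. The skipped scaffolds form separate chains across the same region, so each stretch is counted once as sequence and again as gap. Each chain is internally correct, which explains the consistent pairs, even depth and shared map intervals.

To confirm this, count the non-N bases, which should still match the expected genome size. Then inspect a few contested intervals. Competing superscaffolds should share little sequence, with the pieces of one fitting the gaps of another.

Correct it by returning to the original scaffolds and linking neighbors first. Clone sizes vary too much, and fingerprint maps are too coarse, to order such short pieces reliably. If a close, collinear relative has an independent assembly, join scaffolds that align uniquely and consecutively to it, requiring two pieces of evidence per join. Even a fragmented draft can serve, since its breaks mostly fall elsewhere. Borrow order, orientation and approximate gap sizes, but never bases. This can hide rearrangements, so check against a genetic map. Without a suitable relative, use long reads or 5–40 kb jumping libraries.

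Apply the clone ends last, estimating distances from the measured clone size distribution, and place the results using the fingerprint positions of the end-sequenced clones. Rebuild the AGP file, then check that total length approaches the cytometry estimate while pairs still span about 170 kb. Simply shrinking the gaps would leave the order wrong.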